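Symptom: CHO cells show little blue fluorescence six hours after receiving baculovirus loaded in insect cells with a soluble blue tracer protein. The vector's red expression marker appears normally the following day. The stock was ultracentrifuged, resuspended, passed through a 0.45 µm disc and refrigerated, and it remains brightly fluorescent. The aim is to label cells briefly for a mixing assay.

Retitrating is the usual response, but it measures only gene transfer. Filtration after concentration can leave that nearly intact while crippling delivery of unattached protein.

Prepare new stock, moving the filter step to the dilute supernatant. Use sterile technique from then on and check for contamination by culture. Leave any existing unfiltered concentrate unfiltered.

To confirm the diagnosis, filter half of a test aliquot and apply both halves at the same subsaturating transducing dose. Look for reduced cellular blue at six hours despite equivalent red at 24. No pore size is known to be safe.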